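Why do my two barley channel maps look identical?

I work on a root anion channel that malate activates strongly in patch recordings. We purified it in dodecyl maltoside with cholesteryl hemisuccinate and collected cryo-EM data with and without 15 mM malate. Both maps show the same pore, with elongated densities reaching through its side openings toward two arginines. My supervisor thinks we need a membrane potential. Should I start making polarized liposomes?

Best answer: First repurify without cholesteryl hemisuccinate (CHS), from solubilization onward. Its sterol can lodge in those openings while its succinate takes the arginines that bind malate, apparently holding both samples in lipid-plugged states. Excess malate is no safeguard, because CHS concentrates in micelles. Freeze the new preparation with and without malate, then classify on the pore and side openings without symmetry. Compare lipid density and side chains, since the backbones may barely differ. The evidence comes from only one channel, so if removing CHS changes nothing, try your liposomes.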